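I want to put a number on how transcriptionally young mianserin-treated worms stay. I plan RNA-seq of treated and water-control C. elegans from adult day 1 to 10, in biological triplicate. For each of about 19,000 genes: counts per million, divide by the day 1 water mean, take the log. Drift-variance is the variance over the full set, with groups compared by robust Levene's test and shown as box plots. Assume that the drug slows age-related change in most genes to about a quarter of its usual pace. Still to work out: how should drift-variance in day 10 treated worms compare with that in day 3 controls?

Day 10 treated worms should have about the same drift-variance as day 3 controls, perhaps slightly more, and much less than day 10 controls.

The clock starts on day 1, so day 10 represents nine days of change. At a quarter of the usual pace, that equals 2.25 days, placing treated worms at about day 3.25. Day 3 controls have had two days. If log fold-changes grow roughly linearly over that short stretch, the age-related variance scales with the square of elapsed time, giving a rough ratio of (2.25/2)², or 1.3. Measurement noise shared by both groups pulls this towards 1, while genes that escape the drug push it up.

Could a few extreme genes dominate the variance? For a rough scale, a variance of 0.5 in log2 units across 19,000 genes is a sum of squares of 9,500. Ten genes changing 64-fold contribute 360, or about 4%, which is too little to alter the comparison. The assumed slowing also covers most genes, and both the robust Levene's test and the box plot quartiles are resistant to a handful of extremes.

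The two boxes should therefore have similar heights, with the day 10 control box clearly taller. The number to report is a transcriptional age of roughly 3 days on adult day 10, a delay of about seven days.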